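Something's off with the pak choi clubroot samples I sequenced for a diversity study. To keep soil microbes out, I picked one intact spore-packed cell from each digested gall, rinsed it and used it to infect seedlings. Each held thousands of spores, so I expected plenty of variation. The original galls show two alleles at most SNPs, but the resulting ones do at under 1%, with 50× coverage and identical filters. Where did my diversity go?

You most likely lost it when you picked one cell. A gall contains many separate infections, but one genotype probably dominates each cell, however many spores it holds. Infecting seedlings may narrow things further. You effectively made nearly pure isolates, and 50× is ample to show that, though rare genotypes can escape detection.

1. Compare the isolates with each other. At sites that were mixed in the parent gall, each should carry one allele, with differences between lineages. If all are identical, check for a shared contaminant or selection by your host.
2. For within-gall diversity, use your original gall data, or sequence spores from surface-sterilised galls, cleaned on a sucrose or Ficoll gradient, and filter out microbial reads.
3. For haplotypes, pick perhaps 10 to 20 cells per gall and propagate them separately. Check each for purity, since an occasional one stays mixed.

Keep the isolates you have, as they'll make useful references for pathotyping, though one may not match its parent gall's race and can't represent a field.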